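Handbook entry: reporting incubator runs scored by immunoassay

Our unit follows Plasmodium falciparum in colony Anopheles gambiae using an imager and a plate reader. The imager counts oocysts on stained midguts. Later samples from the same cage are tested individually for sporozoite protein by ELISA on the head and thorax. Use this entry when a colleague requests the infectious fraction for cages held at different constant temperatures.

1. Run both assays at every temperature, because imaged oocysts may never yield gland sporozoites. Nearly all established infections succeed in moderate warmth, but losses climb steeply above 28 °C, to roughly 85% at 30 °C.
2. Continue ELISA sampling until positivity levels off, so that delay is not mistaken for failure.
3. Divide that level by oocyst prevalence and report this conversion for each temperature, since a shared value would hide late heat damage. The level itself estimates the infectious fraction.
4. Confirm hot cages by gland dissection, because ELISA is indirect and the expected loss rests on sparse evidence.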